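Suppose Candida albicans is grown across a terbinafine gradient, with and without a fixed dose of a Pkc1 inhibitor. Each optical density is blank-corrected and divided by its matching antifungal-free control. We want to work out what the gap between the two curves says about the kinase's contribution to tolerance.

The partner drug is terbinafine, which restricts the choice of inhibitor. Conceptually, observed sensitization equals tolerance removed minus protection introduced by the pairing. A zero gap therefore argues against Pkc1 only if an active inhibitor adds no protection. Cercosporamide, despite its selectivity, reportedly protects hypersensitive mutants from terbinafine, so that assumption is unsafe. It follows that you should use staurosporine, confirming positives genetically because it inhibits many kinases. Evidence is sparse, and protection depends on the particular pair, so test every partner, even within one pathway, for improved growth at inhibitory doses.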